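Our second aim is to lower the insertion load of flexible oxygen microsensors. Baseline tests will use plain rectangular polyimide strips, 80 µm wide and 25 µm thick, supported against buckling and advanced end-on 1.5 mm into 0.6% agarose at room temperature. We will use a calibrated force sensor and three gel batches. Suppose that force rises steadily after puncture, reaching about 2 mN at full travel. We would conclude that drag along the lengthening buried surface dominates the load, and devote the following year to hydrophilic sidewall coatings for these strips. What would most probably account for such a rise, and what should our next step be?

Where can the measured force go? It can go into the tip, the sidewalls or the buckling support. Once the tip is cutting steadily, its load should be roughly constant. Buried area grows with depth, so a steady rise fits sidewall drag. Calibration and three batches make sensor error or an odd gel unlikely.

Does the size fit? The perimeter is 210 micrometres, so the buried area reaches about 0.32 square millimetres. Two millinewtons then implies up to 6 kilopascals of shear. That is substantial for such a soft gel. So is the tip really cutting steadily? That would be a fair assumption for a thin, sharp point. But a plain rectangular strip meets the gel with a flat face 80 micrometres wide. It could push gel ahead of it, compressing more as it travels. That load would also climb with depth, in all three batches.

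In limited experiments, flat ends have been found to form branched conical cracks with steeply rising force, while sharp, thin tips tend to cut straight cracks at nearly constant force. Results vary between labs, though, and friction can be large too, so check in your own gel.

The rise probably comes largely from cracking and compression ahead of the tip. Before committing the year, film these strips entering dyed gel beside strips sharpened to about 20 degrees, using the same support, and record withdrawal force. If sharpening removes the cones and flattens the trace, work on tip shape. If the climb persists and withdrawal takes substantial force, coatings deserve a trial.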